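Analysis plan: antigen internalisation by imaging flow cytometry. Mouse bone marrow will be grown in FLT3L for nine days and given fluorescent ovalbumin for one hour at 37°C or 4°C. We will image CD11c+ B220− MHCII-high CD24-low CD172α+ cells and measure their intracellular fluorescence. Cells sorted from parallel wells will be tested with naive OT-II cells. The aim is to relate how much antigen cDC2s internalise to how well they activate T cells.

In FLT3L cultures, half or more of this gate can be DC-lineage precursors that capture antigen avidly but prime poorly. Pooled images would therefore credit cDC2s with another population's fluorescence.

We will add CD115, CX3CR1 and CD83 to both the imaging and sorting panels, stain cold, and set boundaries with fluorescence-minus-one controls. The primary analysis will use CD115− CX3CR1− cells, divided into CD83− immature and CD83+ mature cDC2s. CD115+ CX3CR1+ precursors will be analysed separately. For each subset, we will report frequency, uptake above the 4°C background, and priming.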